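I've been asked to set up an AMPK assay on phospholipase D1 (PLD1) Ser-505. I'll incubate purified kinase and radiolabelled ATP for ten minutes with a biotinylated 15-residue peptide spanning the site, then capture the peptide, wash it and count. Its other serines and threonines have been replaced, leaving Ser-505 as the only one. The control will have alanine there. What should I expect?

The obvious worry is that a neighbouring residue will take the phosphate, but this peptide offers AMPK no other acceptor.

I am also using a substitution to remove just one function. That misleads when it disables a second function that feeds the readout, because both losses get charged to the first. In full-length PLD1, alanine at 505 reportedly abolishes resting lipase activity, which is why activation experiments need glutamine.

But fifteen residues have no lipase activity to lose. The only enzyme in my tube is AMPK, and I'm counting the phosphate that it transfers. If the serine peptide is a substrate, it should label well, while the alanine version stays near background. I'll order the usual alanine control and run both at the same concentration.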